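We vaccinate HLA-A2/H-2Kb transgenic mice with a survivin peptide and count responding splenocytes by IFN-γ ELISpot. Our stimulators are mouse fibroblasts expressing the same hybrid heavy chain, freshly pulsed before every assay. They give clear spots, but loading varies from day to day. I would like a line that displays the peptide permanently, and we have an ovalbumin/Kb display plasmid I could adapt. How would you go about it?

Make a single-chain trimer, but check what you would inherit from that plasmid. It probably contains mouse β2m with Y84A or a Y84C disulfide trap. In the A2/Kb chimera, either combination can give no stimulation at all, which would make a good vaccine look useless.

1. Fuse the human β2m leader, your epitope, a cysteine-free 15-residue glycine-serine linker, mature **human β2m**, a 20-residue glycine-serine linker and the membrane-anchored A2/Kb chain.
2. In that chain, **retain Y84 and add H74L**, counting from the mature protein.
3. Make an irrelevant-peptide version, and stain both lines for human β2m.
4. Test both with T cells that respond to your pulsed fibroblasts. Switch stimulators only once the survivin line gives specific spots.
5. If it gives none, alter β2m species and groove residues separately.

This is the best-supported starting point, but the evidence covers one epitope in tumor cells, and which change restores recognition is unknown. Your pilot must establish that it works in fibroblasts. Spots against tethered peptide will not show that survivin is naturally processed.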